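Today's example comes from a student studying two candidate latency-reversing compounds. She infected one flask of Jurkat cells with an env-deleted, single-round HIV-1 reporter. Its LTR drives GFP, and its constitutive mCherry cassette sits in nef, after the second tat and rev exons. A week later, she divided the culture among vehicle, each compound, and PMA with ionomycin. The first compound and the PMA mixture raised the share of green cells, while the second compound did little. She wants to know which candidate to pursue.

When would we blame the vector for a weak response? We would worry if its constitutive cassette lay between the tat/rev coding exons, as it does when it replaces part of env. That arrangement can starve the provirus of Tat and Rev, producing silence that useful drugs fail to reverse. The remedy is to move the cassette downstream and give up Nef. Reports differ between laboratories, so if you have such a vector, check its tat/rev RNA against its parent's by RT-qPCR.

Now look at her map. The cassette is already past both second exons. There is no cassette in the intron to cause this trouble, and she has nothing to rebuild. Separate infections would need matching for total infection, because heavier inocula lower the latent fraction, but all her wells came from one flask. She can do the ordinary analysis.

First, she gates on live single cells and sets the color boundaries with uninfected and single-color controls. She records viability too, since a compound that kills cells can distort the proportions.

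Second, for each well, she divides the number of cells showing both colors by the number of all mCherry-positive cells. Call that active fraction A.

Third, she works out how much of the silent pool responded:

Reactivated share = (A with treatment − A with vehicle) / (1 − A with vehicle).

Fourth, she applies the same formula to PMA with ionomycin. That positive control gives her a benchmark for the size of each response.

Fifth, she repeats the experiment with independent infections and several compound concentrations, always pairing treatments with vehicle from the same flask, and reports the mean and spread.

If the pattern holds at concentrations the cells tolerate, she should pursue the first compound. The second is simply weak under these conditions, just as it appeared to be.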